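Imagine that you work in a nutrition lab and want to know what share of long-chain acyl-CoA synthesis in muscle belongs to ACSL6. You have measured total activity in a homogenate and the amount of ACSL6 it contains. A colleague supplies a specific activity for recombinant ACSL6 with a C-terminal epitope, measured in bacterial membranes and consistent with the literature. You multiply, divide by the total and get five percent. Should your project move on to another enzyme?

Look at what that multiplication assumes. You have treated each molecule in muscle as if it worked at the speed of the recombinant one. Yet a little peptide on the C-terminus can cost ACSL6 about nine tenths of the activity it has when tagged at the other end. We think it gets in the way as the last domain swings shut. Enough activity survives that nobody notices, and your five percent might really be nearer half.

What about the literature? If those authors tagged the same end, you may simply share their error.

So put the tag at the front of the complete protein and leave the tail as nature made it. Grow that clone, your colleague's clone, an untagged clone and a vector control separately. Blot with the same ACSL6 antibody, counting dimers too. Assay under your homogenate conditions, remove the vector background and divide by enzyme amount. Now recalculate the share, trusting the untagged enzyme wherever they disagree.

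Please don't just multiply by ten. Not every lab sees the same effect, and you need to check yours.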